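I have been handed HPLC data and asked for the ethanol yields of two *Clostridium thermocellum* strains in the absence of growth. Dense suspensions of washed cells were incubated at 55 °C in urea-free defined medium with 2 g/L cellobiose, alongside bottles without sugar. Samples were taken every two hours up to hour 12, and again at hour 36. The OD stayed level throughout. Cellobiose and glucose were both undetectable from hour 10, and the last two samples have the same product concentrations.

First I need to place the end of fermentation against the sugar curve. Both sugars were gone by hour 10, so the products stopped rising because the substrate had run out.

Leaving out urea causes trouble when this organism has to keep working for more than a day. Fermentation then slows and can stop with about half the cellobiose unused, possibly because some glycolytic enzymes need ammonium. Had sugar been sitting in these bottles at hour 36, I would ask for a repeat with urea restored and sulfur limited. These cells finished well before that stall would set in, so the ordinary endpoint calculation will do.

I will use the samples from hours 0 and 12. Fermented cellobiose is moles consumed minus half the moles of glucose released, and with no glucose remaining it simply equals consumption. I will check the sugar-free bottles for ethanol made from glycogen, divide ethanol formed by cellobiose consumed for each strain, and label the yields as those of nitrogen-starved cells. Nothing needs rerunning.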